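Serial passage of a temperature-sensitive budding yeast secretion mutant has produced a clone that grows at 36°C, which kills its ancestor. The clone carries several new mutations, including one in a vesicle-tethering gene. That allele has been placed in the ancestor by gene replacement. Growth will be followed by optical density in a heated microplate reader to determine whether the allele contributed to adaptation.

A flat growth curve at 36°C would not settle the question. Passage selected an entire genome, and the tethering allele may need the other mutations to lift secretion above the level required for growth. Its own contribution is easiest to see where the ancestor is only just able to grow.

Locate that point by running the ancestor at successive 0.5°C decrements from 36°C. The informative range may be narrow, and its position cannot be assumed. Then schedule runs at that point and at each increment back to 36°C, and report every run.

Each plate should hold the ancestor, the evolved clone, independent replacement strains, the evolved clone with the allele reverted, and wild type with and without the allele. Check actual well temperatures, and standardize the inoculum's growth phase and the time at heat. Compare growth within runs, allowing for any cost the allele has in wild type.

Better growth than the ancestor at 35.5°C demonstrates partial suppression even if both strains fail at 36°C. Stronger growth in the evolved clone suggests additional contributors. Dismiss the allele only if neither reversion nor replacement matters, even near the ancestor's limit.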